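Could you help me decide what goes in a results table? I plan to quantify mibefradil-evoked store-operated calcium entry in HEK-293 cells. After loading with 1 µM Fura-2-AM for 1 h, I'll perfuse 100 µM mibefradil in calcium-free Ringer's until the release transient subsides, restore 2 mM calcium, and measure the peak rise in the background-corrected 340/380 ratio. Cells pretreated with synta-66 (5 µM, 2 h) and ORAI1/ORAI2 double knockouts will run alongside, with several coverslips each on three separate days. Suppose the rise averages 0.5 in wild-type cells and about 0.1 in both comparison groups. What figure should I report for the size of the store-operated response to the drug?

I first wonder how much of the rise comes simply from restoring calcium. A 2 mM bath against roughly 100 nM cytosol is a 20,000-fold gradient, so some leak is expected. But leak or calcium-sensing receptor release should persist with synta-66 and in the knockouts. Two independent interventions both leave 0.1, so those routes explain at most about a fifth of the 0.5. That residual could also include incomplete block or ORAI3.

Could calcium-free perfusion itself empty the stores and activate ORAI? Over a few minutes, passive loss is usually small beside a drug-evoked release transient, so I expect a minor contribution. A time-matched vehicle add-back would quantify it, and would matter more if the wait were prolonged. Rises of this size should also leave Fura-2 well short of saturation, making subtraction a reasonable approximation.

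I would report about 0.4 ratio units, or roughly 80% of the total rise, labelled as the synta-66-sensitive, ORAI1/2-dependent entry after 100 µM mibefradil. I would list the measured 0.5 and both 0.1 values beside it, subtracting the residual once and taking the uncertainty from the daily differences.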